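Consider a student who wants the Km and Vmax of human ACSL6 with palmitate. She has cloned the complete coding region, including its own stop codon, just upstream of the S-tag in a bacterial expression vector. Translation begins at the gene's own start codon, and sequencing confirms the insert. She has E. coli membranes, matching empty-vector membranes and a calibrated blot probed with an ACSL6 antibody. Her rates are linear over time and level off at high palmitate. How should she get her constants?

With this enzyme family, first ask where the protein ends. When a short tag is translated onto the C-terminus, ACSL6 can run at roughly a tenth of the rate of an N-terminally tagged version and still produce handsome curves. The likely reason is that the last domain has to swing shut for catalysis, and the extension gets in its way. The evidence is slim and laboratories do not all agree, so anyone with such a fusion should test it beside untagged enzyme.

Now look at her clone. She kept the stop codon, so the ribosome finishes before it reaches the S-tag. Her protein has its natural C-terminus, and nothing has been added at the front either. She has no tag to move and can carry on with the ordinary analysis.

First, she reads the amount of ACSL6 from her blot. She adds the monomer, around 70 kilodaltons, to the dimer, around 140, because mild SDS treatment leaves some dimers intact.

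Second, she confirms her routine assay conditions. Triton X-100 should be near 0.1 millimolar, and ATP should have been titrated between 1 and 20 millimolar, since too much of either inhibits. Every point she uses should have consumed under 20 percent of the substrate.

Third, at each palmitate concentration, she subtracts the rate of the empty-vector membranes, which accounts for the bacterium's own activity. She divides the remainder by the amount of ACSL6 in the tube.

Fourth, she fits those specific activities to v = Vmax × [S] / (Km + [S]), inspects the residuals, and estimates uncertainty from independent membrane preparations.

She can then report both constants as those of full-length, untagged human ACSL6 in bacterial membranes under her stated conditions. The construct she already has is the right one for the question.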